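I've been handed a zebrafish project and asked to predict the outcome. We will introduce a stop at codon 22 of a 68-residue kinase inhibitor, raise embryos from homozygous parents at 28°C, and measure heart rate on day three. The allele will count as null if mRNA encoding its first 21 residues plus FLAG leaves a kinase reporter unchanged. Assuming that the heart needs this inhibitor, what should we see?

I notice that the null verdict rests on a tiny molecule with something sizeable added. Extra bulk or charge can change how a chain folds and what it touches. Peptide makers find that FLAG, possibly through its concentrated charge, can stop a perfectly good ring-forming enzyme from modifying its substrate.

Here the partner is the kinase. It might ignore the FLAG fusion and still be inhibited by the plain 21-residue peptide in the fish. We could then see normal heart rates even though the inhibitor is needed.

I can't promise a defect, then. There is one protein whose early-stop fragment apparently keeps full activity but loses it with small tags, which is enough to make me check ours. I'll inject matched, untagged mRNAs for wild type, the exact allele and a version with every in-frame start removed, alongside a reporter-only control. If the allele resembles wild type, I'll expect little change in heart rate, and we will need a full coding deletion to test the requirement.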